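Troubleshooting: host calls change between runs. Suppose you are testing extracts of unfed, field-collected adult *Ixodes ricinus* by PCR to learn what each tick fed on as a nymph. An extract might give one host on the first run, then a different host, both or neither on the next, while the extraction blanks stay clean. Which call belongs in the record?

Do not choose by majority, because both hosts could be real. Among membrane-fed laboratory *I. ricinus*, most meals go undetected, and some adults show the host they fed on as larvae. Even a consistent single call therefore does not establish the stage.

Laboratories disagree on this larval signal, so test your own assay. Use adults fed one known blood as larvae and another as nymphs, some recently molted, plus control adults never given the larval blood.

- If the larval host exceeds control levels, stop assigning stages.
- If controls show it as often, correct contamination or specificity and repeat.
- If many show the nymphal host and none the larval host, assign nymphal meals for the assay, hosts and ages tested.
- If few meals appear, the check is inconclusive.

For the unstable calls, first try triplicate reactions with negative controls.

*"Will triplicates definitely sort this out?"* No. They may recover missed meals, but they add chances for false positives and cannot date a meal. Try them, and record hosts as "larval or nymphal meal, stage unresolved" unless your check supports nymphal assignment.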